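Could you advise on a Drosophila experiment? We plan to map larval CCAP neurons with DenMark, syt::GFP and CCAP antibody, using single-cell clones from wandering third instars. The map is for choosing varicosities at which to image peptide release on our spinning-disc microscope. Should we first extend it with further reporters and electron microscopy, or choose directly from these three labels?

Your map has a single vesicle reporter in a cell with two kinds of vesicle, and a label that favours one kind makes places holding the other look empty. In these neurons, syt::GFP probably travels mostly with dense-core vesicles. A DenMark-rich midline arbor can therefore be dim while making clear-vesicle synapses, however brightly other branches shine. Anyone calling it input-only would need to compare nsyb::GFP with peptide staining and examine the ultrastructure.

You, however, are choosing sites of peptide release. Peptide is stored in dense-core vesicles, which your antibody locates directly. Finding clear-vesicle synapses on a peptide-poor branch wouldn't add that branch to your list.

Go ahead with the three labels. Pick distinct varicosities rich in both CCAP and syt::GFP, and pass over weak, continuous label in the primary neurite, which probably reflects transport.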